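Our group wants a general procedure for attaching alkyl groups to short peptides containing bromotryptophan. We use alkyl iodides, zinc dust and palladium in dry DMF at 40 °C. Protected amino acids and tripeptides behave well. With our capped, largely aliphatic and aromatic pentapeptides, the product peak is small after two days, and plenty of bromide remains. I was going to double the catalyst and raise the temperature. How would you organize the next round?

Your trouble begins exactly where the substrates become longer and greasier, which points to solubility. Such peptides can dissolve badly in DMF, then react slowly and shed bromine. Heat and extra catalyst are unreliable remedies.

First, stir each peptide in DMF at reaction concentration, without zinc to obscure the view. Those that dissolve can stay in DMF. Move the others to three parts anhydrous DMF and two parts DMSO. Keep DMF in the majority, since neat DMSO supports coupling less well, possibly because it binds the metals. A 3:1 blend can work even with some solid left. Neither ratio is broadly established, so compare them on small samples.

Next, run the reaction under argon with degassed solvent, 4.4 equivalents of freshly dried, acid-activated zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodide. Add peptide last and stir briskly at 40 °C for 24–48 hours.

Finally, quantify product, bromide and debrominated material individually by LC-MS. Expect slower coupling of 7-bromo isomers. Methionine peptides may mostly debrominate, and free termini and longer chains remain untested.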